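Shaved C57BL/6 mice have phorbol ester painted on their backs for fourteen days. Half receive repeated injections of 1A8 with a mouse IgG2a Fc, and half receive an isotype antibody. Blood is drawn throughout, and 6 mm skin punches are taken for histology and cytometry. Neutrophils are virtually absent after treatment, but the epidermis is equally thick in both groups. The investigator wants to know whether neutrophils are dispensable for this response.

Start with what can change thickness. As a simple illustration, write the treated-minus-control difference as

ΔT = aΔN + bΔM,

where ΔN and ΔM are changes in skin neutrophil and monocyte numbers, and a and b are their unknown effects per cell. Inferring a = 0 from ΔT = 0 assumes that bΔM is zero. However, murinized 1A8 can make ΔM positive while removing neutrophils, so the terms could cancel. Support for this rise is limited, and b may be zero, so begin by measuring ΔM.

1. Inflammation itself recruits monocytes. Each antibody therefore needs an inflamed, isotype-matched reference group.

2. Numbers can rebound between injections. Examine blood at baseline, 24 hours after every dose and immediately before redosing, and examine skin at the endpoint.

3. Treatment obscures Ly6G. From live CD45+ CD11b+ cells, select neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Select monocytes as CD115-positive in blood and Ly6C-high in skin.

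4. Removing a fraction f of leukocytes multiplies other shares by 1/(1−f), so removing half doubles the monocyte percentage without adding a cell. Use counts per microliter and per punch.

5. Calculate R = treated count/control count, with a confidence interval. Neutrophil R must stay low. Monocyte R must be close to one in both compartments, judged against control variability, with a narrow interval. If so, the second term drops out.

6. If monocytes rise, one equation contains two unknowns. Obtain another by repeating with a regimen verified to give ΔM near zero. Rat 1A8 is a candidate, but it can deplete poorly in C57BL/6 mice, so repeat every check and turn to genetic neutropenia if it fails.

7. Compare the outcomes. Two null results, both with substantial skin depletion, argue that neutrophils are dispensable. A shared effect supports a contribution. An effect confined to rat antibody suggests compensation, whereas one confined to murinized antibody could come from either term.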